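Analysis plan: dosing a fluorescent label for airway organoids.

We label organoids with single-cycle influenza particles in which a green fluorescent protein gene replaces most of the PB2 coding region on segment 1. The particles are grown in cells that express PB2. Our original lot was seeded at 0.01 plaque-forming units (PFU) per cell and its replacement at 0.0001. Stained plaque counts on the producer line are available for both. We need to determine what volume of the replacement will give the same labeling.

The producer cells supply PB2, so a particle can form a plaque without the reporter segment. With very sparse seeding, such particles probably multiply because co-infection rarely restores the segment. Equal PFU could therefore deliver much less label.

We will measure reporter RNA in each lot by RT-qPCR, in replicate, and divide it by the mean copies of segments 5 and 8. A lower ratio with agreeing references will suggest segment loss. Because this reasoning comes from limited work on interfering particles, we will set volumes by directly counting fluorescent cells across a dilution series.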